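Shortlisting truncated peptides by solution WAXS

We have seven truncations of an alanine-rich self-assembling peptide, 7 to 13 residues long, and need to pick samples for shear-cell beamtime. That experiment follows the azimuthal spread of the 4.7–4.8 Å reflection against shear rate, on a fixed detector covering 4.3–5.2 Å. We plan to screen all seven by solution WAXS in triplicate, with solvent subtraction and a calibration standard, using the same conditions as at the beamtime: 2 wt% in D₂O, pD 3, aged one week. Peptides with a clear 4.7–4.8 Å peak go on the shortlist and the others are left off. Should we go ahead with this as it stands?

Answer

The main thing to consider with alanine-rich sequences is what a missing peak means. Small side chains let β-sheets pack very tightly, and polyalanine-like crystals can put their strong reflections near 4.4 and 5.3 Å, with little at 4.7–4.8 Å. Other truncations might form helical assemblies or simply stay dissolved. So a negative in your screen would not prove that a peptide has failed to assemble, or even that it lacks β-structure.

That would matter if you were mapping which lengths assemble. But you are choosing samples for an experiment that follows one particular reflection, and a beautifully ordered peptide without that reflection gives you nothing to follow. A 4.4 Å peak would sit near the edge of your fixed detector and be a different measurement. Adding CD, FTIR or microscopy could explain the negatives, but would not make them usable.

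Could something else produce a positive? The main D₂O halo lies near 3.1 Å, well away from your window, and scattering from the container is handled by the solvent subtraction. Disordered peptide gives a broad hump that should not pass as a clear peak. Your calibration standard secures the spacing, and triplicates should expose a stray aggregate or erratic nucleation.

There is also the difference between rest and flow. Alignment concentrates a ring into arcs, so a marginal reflection might become visible under shear, and a clear ring does not guarantee that the assemblies will orient. However, following azimuthal spread across shear rates needs measurable intensity at the poorly aligned end as well, which favours samples with a good peak at rest. How well they orient is what the beamtime is there to find out. Matching concentration, solvent, pD and age removes the other main reasons for a screen not to carry over.

Yes, go ahead as it stands. You are selecting on the very signal you will measure, under the same sample conditions, and I am confident that is the right basis for this shortlist.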